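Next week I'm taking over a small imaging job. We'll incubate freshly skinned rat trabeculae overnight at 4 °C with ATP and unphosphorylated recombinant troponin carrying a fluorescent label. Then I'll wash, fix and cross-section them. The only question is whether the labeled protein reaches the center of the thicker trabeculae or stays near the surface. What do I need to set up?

This is the preparation in which troponin I keeps about half its phosphate despite the unphosphorylated protein going in. That would matter if we meant to treat the tissue as a phosphate-free baseline, for instance before adding a kinase and measuring force. But I'm only being asked where the label ends up. The dye marks incoming troponin whatever its phosphorylation state, and my conclusion assumes nothing about that state. Ordinary imaging will answer the question.

I'll wash thoroughly before fixing so that free protein doesn't count as incorporated troponin. Sections should come from the middle of each trabecula, away from the cut ends, where protein has another way in. I'll keep illumination and gain constant, avoid saturating the detector and subtract background as usual.

For each section, I'll plot intensity against distance from the surface and divide the core signal by the rim signal. A ratio near one will mean even penetration, and a dim core will mean that less protein got there. I'll go ahead with the exchange as written and report that ratio against trabecular diameter.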